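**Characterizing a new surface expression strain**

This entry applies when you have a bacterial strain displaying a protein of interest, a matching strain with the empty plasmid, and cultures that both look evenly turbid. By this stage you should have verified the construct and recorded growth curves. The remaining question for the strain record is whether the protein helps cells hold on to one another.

People usually rely on settling and crystal violet, but both can miss cohesion that requires forced contact. Measure pellet dispersal before recording a negative.

1. Adjust late exponential cultures to OD600 0.5 with medium, so that inputs match.
2. Pack the cells by spinning 5 mL in identical 15 mL tubes at about 3,200 × g and 4 °C for 5 minutes.
3. **Leave the pellet and liquid as they are**, because mixing removes the signal.
4. Standardize agitation by rolling at 33 rpm at room temperature.
5. Track release through the OD600 of triplicate 100 µL top samples at 0, 30, 45, 60, 90 and 120 minutes.
6. Resuspend and read again to detect unequal growth or lysis.
7. Compare trapezoidal curve areas from at least three independent runs by one-way ANOVA and Tukey's test. Smaller areas indicate more persistent pellets.
8. Record a negative only with confirmed display and a confidence interval for the difference within your predefined margin, since noise can conceal effects.

Validation is limited, so adjust the spin and timing until the control disperses gradually.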